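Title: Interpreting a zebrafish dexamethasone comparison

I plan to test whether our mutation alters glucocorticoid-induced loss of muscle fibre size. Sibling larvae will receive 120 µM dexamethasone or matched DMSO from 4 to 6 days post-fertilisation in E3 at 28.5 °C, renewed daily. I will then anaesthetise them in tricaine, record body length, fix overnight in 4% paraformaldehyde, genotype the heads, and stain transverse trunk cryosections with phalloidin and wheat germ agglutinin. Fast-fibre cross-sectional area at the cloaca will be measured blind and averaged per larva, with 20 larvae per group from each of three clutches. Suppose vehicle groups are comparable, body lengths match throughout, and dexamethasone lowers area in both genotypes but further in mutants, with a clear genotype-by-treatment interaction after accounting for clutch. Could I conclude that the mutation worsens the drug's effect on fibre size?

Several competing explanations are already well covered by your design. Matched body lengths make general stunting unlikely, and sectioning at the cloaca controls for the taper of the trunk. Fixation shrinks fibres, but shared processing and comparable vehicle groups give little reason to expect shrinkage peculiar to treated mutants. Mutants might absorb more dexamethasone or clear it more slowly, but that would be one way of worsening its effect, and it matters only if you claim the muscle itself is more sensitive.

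Could fixing larvae straight from the drug conceal the effect? That is a risk when the outcome is fibre detachment, because weakened fibres may stay attached in larvae that swim little. Your outcome is cross-sectional area, which needs no strain to become visible, and in the result you describe it has already fallen in both genotypes.

Comparable vehicle groups mean that the larger absolute reduction is also a larger proportional one. With blind measurement, per-larva averages and clutch accounted for, the interaction supports concluding that the mutation worsens dexamethasone's reduction of mean fast-fibre area at this dose and stage. It would not establish greater fragility, or distinguish shrinkage from altered growth, but your claim requires neither. I would go ahead as planned.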